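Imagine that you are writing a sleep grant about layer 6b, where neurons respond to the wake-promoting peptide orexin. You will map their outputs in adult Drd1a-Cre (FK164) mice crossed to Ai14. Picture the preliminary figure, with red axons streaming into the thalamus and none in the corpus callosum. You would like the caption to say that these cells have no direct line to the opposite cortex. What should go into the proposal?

In these mice, the callosum looks empty with Ai14 yet contains fibers with Cre-dependent viral GFP. Your glowing thalamus cannot vouch for that dark tract. So propose injecting the virus on one side, at several cortical sites across animals, with large injections included. Wait three to four weeks, then examine the opposite cortex as well as the callosum. Believe the axons when the green cell bodies are also red and an injected Cre-negative littermate shows nothing. For now, let the caption say that this reporter revealed no labeled callosal axons.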